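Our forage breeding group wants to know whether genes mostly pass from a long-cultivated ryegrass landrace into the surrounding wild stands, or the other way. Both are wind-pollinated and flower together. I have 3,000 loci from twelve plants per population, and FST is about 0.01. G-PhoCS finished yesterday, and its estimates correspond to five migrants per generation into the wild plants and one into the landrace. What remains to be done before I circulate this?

You still need to find out whether that fivefold difference survives a fresh start. When exchange exceeds around one migrant per generation, the program can give different amounts, or the opposite donor, on the same alignments. The likely cause is that freely interbreeding stands carry few clues to where alleles came from. Your low FST fits heavy exchange but says nothing about direction.

Launch at least two more chains with new seeds. Within each, calculate Nm(landrace to wild) = M(landrace to wild) × θ(wild) / 4 using the mutation-scaled parameters, then do the reverse with the landrace's θ. Keep discordant runs apart. If colleagues want one number, give the largest and label it a maximum, which leans high.

Evidence on where instability begins is sparse, so build artificial datasets with your sample numbers, population sizes and split time. Set Nm to 0.01, 0.1, 1, 2 and 10, both one-way and symmetric, and analyse each several times exactly as you did the ryegrass.

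Circulate a direction only if your chains concur and the simulated patterns are correctly recovered. Otherwise, say that exchange is substantial and its precise rate and predominant direction remain unknown.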